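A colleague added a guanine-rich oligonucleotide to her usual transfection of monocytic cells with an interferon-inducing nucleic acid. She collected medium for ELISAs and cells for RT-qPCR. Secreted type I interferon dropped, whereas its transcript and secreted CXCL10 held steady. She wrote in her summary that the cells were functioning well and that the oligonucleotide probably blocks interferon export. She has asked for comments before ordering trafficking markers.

The markers should wait, because her evidence that the cells function well rests on CXCL10. In monocytes given this kind of DNA, that chemokine can keep being made while overall translation collapses and viability falls. Interferon would then be missing because little was synthesized.

She should compare untreated cells, stimulus plus oligonucleotide, and stimulus plus an equal mass of a control whose terminal guanines are replaced by thymines, checking viability throughout.

The deciding experiment is a polysome profile at roughly eight hours. After adding 100 µg/ml cycloheximide, she should run cytosolic lysate through 10–50% sucrose and trace absorbance at 254 nm. Shrunken polysome peaks would reveal a general shutdown. She should then take about four fractions, spike them equally with foreign RNA, extract, and perform RT-qPCR. A transcript's share in a fraction is 2^(Ct_spike − Ct_target) divided by its total over all fractions. Movement of IFNB1 toward the top and CXCL10 toward the bottom would show that CXCL10 is escaping.

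If translation is normal, export deserves attention, along with protein stability and assay interference.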